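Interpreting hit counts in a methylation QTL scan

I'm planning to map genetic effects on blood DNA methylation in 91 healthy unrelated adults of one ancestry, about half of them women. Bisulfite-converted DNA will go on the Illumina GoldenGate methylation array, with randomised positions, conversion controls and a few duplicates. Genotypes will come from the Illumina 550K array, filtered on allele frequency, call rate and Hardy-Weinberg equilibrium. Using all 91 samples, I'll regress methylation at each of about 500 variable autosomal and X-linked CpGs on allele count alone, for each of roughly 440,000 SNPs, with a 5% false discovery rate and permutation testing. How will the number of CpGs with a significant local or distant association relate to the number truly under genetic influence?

Regression on allele count credits a SNP with any methylation difference that tracks its genotype. X inactivation makes many X-linked promoter CpGs roughly half methylated in women and nearly unmethylated in men, so sex will dominate their variation.

X-linked genotypes also depend on sex. If men are coded 0/1 and women 0/1/2, allele count predicts sex and can produce false local associations. Coding men 0/2 removes that mean difference, but leaves unequal variances and a large unmodelled sex effect. Any autosomal SNP that happens to track sex can also hit many X-linked CpGs together, resembling a distant regulatory hotspot. Unrestricted permutation does not remove sex confounding.

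Your count therefore cannot be read as a simple lower bound. Autosomal hits will probably undercount genetically influenced CpGs, because 91 people give power only for large, mostly local effects. X-linked hits may be inflated by sex even while real effects are missed.

Include sex as a covariate, permute within sex, and analyse X-linked CpGs separately in men and women before counting.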